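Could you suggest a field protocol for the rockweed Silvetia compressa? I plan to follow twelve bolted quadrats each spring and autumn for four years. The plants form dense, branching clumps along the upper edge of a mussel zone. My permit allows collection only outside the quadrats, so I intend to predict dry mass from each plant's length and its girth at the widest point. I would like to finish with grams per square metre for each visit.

Add a girth at the base, and take it on every visit, beginning with the first. In Ascophyllum, another rockweed, field experience suggests that settling mussels inflate the widest girth and that heavily fouled shoots break when separated. Your clumps are similar enough to plan for this. With girth squared in the equation, a reading 10% too large adds 21% to the mass, so mussels coming and going could pass for seasonal growth and loss.

The base can be reached with little disturbance, although nobody has established how much error this avoids. In harvested Ascophyllum it gives about twice the scatter on the log scale, so be prepared for a looser calibration.

1. For plants over 10 cm, record length from holdfast to longest tip and circumference around all shoots 2–3 cm above the holdfast. Hold tape height and tension constant, and note fouling. Add the widest girth only while branches part without damage.

2. Record just the length of plants of 2–10 cm, and count anything smaller.

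3. Outside the quadrats, measure Silvetia across the full size range, then collect, clean, dry and weigh it.

4. Regress log mass on log(length × basal circumference), using log length for the small class. Fit length × maximum circumference² on cleaned plants too.

5. Back-transform with a bias correction. With natural logs and roughly normal residuals, multiply by exp(s²/2), where s² is the residual variance. Sum the masses and divide by quadrat area.

6. Choose about 20 heavily fouled plants outside the quadrats. Measure length and both girths twice in place, noting breakage, then harvest, clean, remeasure, dry and weigh them. A girth passes if it breaks nothing and agrees between repeats and after cleaning.

If the widest girth passes, use it. If only the base passes, use that. If both are inflated, estimate the bias from these plants' predicted and actual weights, and report it with your totals.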